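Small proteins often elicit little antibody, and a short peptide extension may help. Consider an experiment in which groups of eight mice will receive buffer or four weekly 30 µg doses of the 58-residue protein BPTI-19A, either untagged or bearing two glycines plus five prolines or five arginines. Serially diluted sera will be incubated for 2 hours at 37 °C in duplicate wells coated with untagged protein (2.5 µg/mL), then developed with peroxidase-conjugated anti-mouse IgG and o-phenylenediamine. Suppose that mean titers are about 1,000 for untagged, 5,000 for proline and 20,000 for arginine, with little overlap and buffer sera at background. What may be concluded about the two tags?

Both tags increase the IgG response to BPTI-19A, proline about fivefold and arginine about twentyfold, making arginine roughly four times as effective under this schedule. The limited overlap between groups supports that ranking, and the buffer sera show that background binding does not explain it.

Might the extra signal simply be antibody against the tags? Every well contains untagged protein, so antibodies recognizing only a tag have nothing to bind and are washed away. All groups are measured against the same antigen, and the higher titers therefore reflect a stronger response to BPTI-19A itself.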